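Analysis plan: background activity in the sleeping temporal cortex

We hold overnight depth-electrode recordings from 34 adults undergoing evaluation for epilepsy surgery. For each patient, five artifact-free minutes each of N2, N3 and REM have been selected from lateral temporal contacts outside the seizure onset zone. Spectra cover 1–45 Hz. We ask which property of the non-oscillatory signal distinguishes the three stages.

Intracranial spectra have a bend whose position shifts with sleep stage, changing straight-line slopes even when the decay beyond it stays constant. We will therefore fit log10 P(f) = b − log10(k + f^χ), plus peaks. The primary outcome is knee frequency, k^(1/χ), compared within patients and predicted to be lowest in N3. We expect nearly equal χ across stages, with neither the N3 maximum of broadband slopes nor the REM maximum common at 30–45 Hz. Because this expectation is provisional, we will test equivalence against a margin registered beforehand.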